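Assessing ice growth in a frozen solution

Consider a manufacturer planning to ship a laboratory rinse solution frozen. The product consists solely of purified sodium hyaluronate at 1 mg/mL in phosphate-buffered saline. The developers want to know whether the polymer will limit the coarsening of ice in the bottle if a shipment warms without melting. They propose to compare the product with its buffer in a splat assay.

Testing without cells can mislead when an additive will be frozen with them: hyaluronate appears inactive alone but inhibits recrystallization alongside sheep red cells. This bottle, however, holds only polymer and saline. Adding cells could create activity that the product would never have, so the proposed comparison is correct.

Flash-freeze droplets from at least three independent preparations of product and buffer, with a known inhibitor as a control. Anneal for 20 minutes at −8 °C and average each field's ten largest grains. If the control works and the product matches buffer, report no detectable inhibition.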